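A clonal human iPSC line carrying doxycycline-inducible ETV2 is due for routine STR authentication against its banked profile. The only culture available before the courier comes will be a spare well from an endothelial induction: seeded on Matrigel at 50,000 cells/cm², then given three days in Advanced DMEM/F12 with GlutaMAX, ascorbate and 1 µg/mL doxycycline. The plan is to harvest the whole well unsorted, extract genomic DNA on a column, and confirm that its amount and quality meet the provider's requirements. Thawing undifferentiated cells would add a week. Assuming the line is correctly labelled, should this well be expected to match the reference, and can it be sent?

STR authentication measures repeat lengths at fixed loci in nuclear DNA. It was designed to identify a person from different tissues, and it works because those lengths are retained whatever genes a cell expresses. Three days of ETV2 induction changes transcription, chromatin and morphology, but endothelial differentiation neither removes the nucleus nor rearranges the genome. The condition on which the method depends therefore still holds.

An unsorted well may contain endothelial cells, partly converted cells and residual iPSCs. That mixture would matter for an expression assay, but all of these cells descend from one clone and carry the same alleles. Selective survival could shift the profile of a heterogeneous, genetically unstable tumour line, whereas three days gives little opportunity for such drift in a clonal iPSC line. The inducible cassette is also very unlikely to have disrupted a typed locus, and doxycycline only switches on its transcription.

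Foreign DNA is the other plausible route to a misleading profile. Matrigel comes from a mouse tumour and may carry traces of mouse DNA, but the identification primers are human-specific. No feeders or second human cell type are described, and the medium and supplements supply no competing human genome. Residual matrix protein and medium components are removed during column purification.

Quantity should be ample. At roughly six picograms per diploid cell, each square centimetre was seeded with about 300 nanograms of genomic DNA, while the amplification itself needs only around a nanogram. Providers ask for more than that, and some cells may die during induction, but the planned confirmation of amount and quality already covers both points.

Thawing undifferentiated cells would spend a week obtaining the same genotype, and would say less directly whether the culture now in use is the right one. If the line is correctly labelled, this well should match the banked reference, and its DNA can be sent as planned.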